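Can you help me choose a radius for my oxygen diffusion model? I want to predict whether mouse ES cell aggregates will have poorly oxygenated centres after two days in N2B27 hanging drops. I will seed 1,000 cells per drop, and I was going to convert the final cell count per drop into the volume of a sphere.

Photograph about ten intact drops at 48 hours and measure every aggregate, including the small ones. N2B27 drops hold several unequal aggregates, whereas serum and LIF give one, so your sphere would exaggerate oxygen depletion. Radius scales as k^(-1/3) for k equal spheres, so four would each have about 63% of your calculated radius.

For single aggregates, round-bottomed 96-well plates are the default, though they are not proven more uniform in a matched comparison. Since your question concerns drops, run the model across all the measured radii.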